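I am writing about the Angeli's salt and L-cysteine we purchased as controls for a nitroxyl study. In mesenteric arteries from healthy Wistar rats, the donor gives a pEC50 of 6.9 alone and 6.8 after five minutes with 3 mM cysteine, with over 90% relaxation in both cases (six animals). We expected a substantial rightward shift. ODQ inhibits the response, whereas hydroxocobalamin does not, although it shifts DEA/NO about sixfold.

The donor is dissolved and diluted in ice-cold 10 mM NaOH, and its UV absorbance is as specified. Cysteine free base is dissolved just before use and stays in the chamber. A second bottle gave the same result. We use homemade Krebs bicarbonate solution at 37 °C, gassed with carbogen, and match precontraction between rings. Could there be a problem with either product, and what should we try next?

Both products are probably fine, and I would first check whether your Krebs contains EDTA. Without a chelator, even fresh 3 mM cysteine added minutes earlier can fail to inhibit Angeli's salt in healthy rat mesenteric arteries. Trace copper from salts and water can convert nitroxyl to NO, which cysteine does not block. Copper and iron also catalyse cysteine oxidation in warm, carbogenated buffer. The exact mechanism is uncertain, and your negative hydroxocobalamin result argues against much free NO, but it does not clear the buffer.

I would try the following, in order:

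- Compare your usual Krebs with Krebs containing about 25 µM EDTA, using rings from the same animal, each with and without cysteine. This barely changes free calcium. Restored inhibition, whether a rightward shift or a lower maximum, implicates metals, and you can then include EDTA throughout. If it is already present, try fresh ultrapure water and acid-rinsed glassware.
- Sample the bath for free thiol with Ellman's reagent immediately after adding cysteine, at five minutes and at the end of the curve, diluting about fiftyfold. If it falls substantially despite EDTA, shorten the preincubation to three minutes and replenish the cysteine, or test single donor concentrations with fresh cysteine each time.
- Run a vehicle curve with matching NaOH volumes and check bath pH. Inhibition by ODQ makes a vehicle effect unlikely, but this is easy to include.

The correct UV absorbance and normal potency support the donor's quality, and two faulty cysteine bottles would be surprising. Nitrite, the donor's usual breakdown product, is too weak a dilator to explain a pEC50 of 6.9. ODQ confirms involvement of soluble guanylate cyclase but does not distinguish nitroxyl from NO.

Keep DEA/NO in the comparison, since cysteine should leave its response intact or enhance it. If the thiol persists and there is still no inhibition with EDTA, try a second donor lot or an independent nitroxyl donor, and send the supplier your lot numbers, spectrum and curves. Until this control works, treat any negative cysteine result in your study as inconclusive. Once it does, inhibition supports nitroxyl involvement without proving it, since cysteine can react with other dilators too.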